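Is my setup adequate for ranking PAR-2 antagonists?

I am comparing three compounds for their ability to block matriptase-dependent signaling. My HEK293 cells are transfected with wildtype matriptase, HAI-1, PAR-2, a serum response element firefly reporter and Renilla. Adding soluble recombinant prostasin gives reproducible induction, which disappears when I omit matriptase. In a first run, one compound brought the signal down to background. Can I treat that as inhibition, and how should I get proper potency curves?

The detail that matters is that your matriptase is wildtype. Soluble prostasin gives misleading negatives with zymogen-locked matriptase such as R614Q, which has to be tested with coexpressed, active, membrane-anchored prostasin. You have no such mutant, and your uninhibited wells show that the stimulus works on the very construct you are studying. Keep the soluble protein, since control over dose and timing is useful for pharmacology.

1. Plate 250,000 cells in each coated well of a 24-well plate and let them grow for 24 hours.
2. Transfect matriptase, HAI-1 and PAR-2 at 100 ng each, firefly reporter at 50 ng and Renilla at 20 ng. Substitute empty vector for matriptase in background wells.
3. Refresh the medium and serum-starve overnight on your established schedule.
4. Titrate prostasin and choose a concentration that gives clear but submaximal induction.
5. Preincubate with a dilution series of each compound, keeping solvent constant. Add prostasin or buffer, and use the same incubation time throughout.
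6. Read both luciferases and calculate R = firefly/Renilla. Divide by R from identically treated no-matriptase wells to obtain F.
7. Calculate the percentage response remaining as 100 × [F(prostasin, compound) − F(buffer, compound)]/[F(prostasin, solvent) − F(buffer, solvent)].
8. Fit a concentration-response curve for each compound and compare IC50 values across independent transfections.
9. Check viability and raw Renilla counts, and test the compounds against a PAR-2-independent inducer such as serum. This reveals toxicity or general reporter interference.
10. Challenge with a PAR-2 agonist peptide. Blocking that response supports action at the receptor. If only the prostasin response falls, check whether the compound inhibits either protease.

Provided the cells are healthy and the reporter still works, your flat signal can be read as inhibition of the pathway.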